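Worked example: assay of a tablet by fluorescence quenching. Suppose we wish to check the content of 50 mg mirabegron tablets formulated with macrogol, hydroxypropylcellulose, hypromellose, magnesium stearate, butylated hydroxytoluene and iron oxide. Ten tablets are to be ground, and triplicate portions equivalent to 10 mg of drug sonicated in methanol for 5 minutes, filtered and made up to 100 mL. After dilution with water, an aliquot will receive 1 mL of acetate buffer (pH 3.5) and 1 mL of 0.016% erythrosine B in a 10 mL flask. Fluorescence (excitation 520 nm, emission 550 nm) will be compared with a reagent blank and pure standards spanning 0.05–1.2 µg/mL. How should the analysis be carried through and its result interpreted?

The extract nominally contains 100 µg/mL, so dilute 5 mL to 100 mL and take 1 mL for the assay, giving 0.50 µg/mL. Could excipients also quench the dye? Iron oxide and most stearate are filtered out, while the polymers and antioxidant are uncharged and cannot compete as ion-pair partners. After 200-fold dilution they total a few µg/mL at most, too little to matter.

Plot blank-minus-standard fluorescence against concentration and read each sample concentration, C, from the line. Content in mg per tablet is 100 × C. Report the triplicate mean and standard deviation as the mirabegron content, with 0.50 µg/mL corresponding to 50 mg, or 100% of label.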